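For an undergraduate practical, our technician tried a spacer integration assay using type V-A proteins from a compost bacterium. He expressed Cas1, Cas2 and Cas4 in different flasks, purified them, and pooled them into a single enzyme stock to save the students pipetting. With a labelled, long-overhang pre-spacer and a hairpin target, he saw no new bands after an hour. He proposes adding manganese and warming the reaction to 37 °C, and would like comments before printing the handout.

The pooled stock is the first thing to change. Although Cas1 stimulates Cas4 in certain type I systems, it can stop a separately purified type V-A Cas4 from cutting at all. Without trimming, this pre-spacer cannot be integrated. Neither manganese nor warmth has been shown to overcome that block. He should keep Cas4 in its own tube and let it work first, or else co-express all three proteins and purify them as a complex.

For the two-stage version, the handout should specify 20 mM HEPES at pH 7.5 with 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and 1 mM DTT. Leaving out DTT inactivates Cas4. The 5′-labelled duplex, at about 10 nM, should carry the PAM complement in its 3′ overhangs to stall digestion.

Students begin by adding roughly 5 µM Cas4, and no other protein, for half an hour at 18 °C. They follow with 1 µM Cas1, 5–10 µM Cas2 and 150 nM leader-repeat hairpin for half an hour at 30 °C. EDTA and proteinase K end the reaction, and a denaturing gel separates half-site from full-site products.

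Beforehand, he needs a Cas4 dose series and time course. Nanomolar enzyme will probably do too little, whereas overdigestion removes the substrate. He wants a stable, shortened band, ideally corresponding to 27–29 nucleotides overall with overhangs of 4–6. Overhangs under 3 will not support full-site integration.

This behaviour is known only qualitatively, from one other organism, and his Cas4 might need Cas1. His rehearsal should therefore put staged, pooled and Cas4-free reactions in adjacent lanes. He should also test Cas1 and Cas2 on ready-trimmed DNA, see whether adding Cas1 suppresses Cas4 cleavage, and confirm that a catalytically dead Cas4 preparation leaves DNA intact. The handout should not promise correct PAM removal or orientation unless he sequences the junctions.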